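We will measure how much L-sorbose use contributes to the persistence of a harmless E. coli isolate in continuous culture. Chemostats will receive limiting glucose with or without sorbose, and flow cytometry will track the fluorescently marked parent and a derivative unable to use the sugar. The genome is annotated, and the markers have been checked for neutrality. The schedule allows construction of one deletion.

Sorbose enters through a phosphotransferase system, and these transporters overlap in specificity. A sorAM transporter mutant may therefore keep feeding, concealing the pathway's value. We will instead delete the reductase gene sorE in frame. Because evidence across strains is lacking, we will verify that washed cells cannot grow on sorbose alone over 72 hours.

Blocked cells may accumulate inhibitory sugar phosphate, so we will separately grow the mutant on glucose with and without sorbose. If sorbose inhibits it, its decline in the chemostat will be reported as lost nutrition and sensitivity combined.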